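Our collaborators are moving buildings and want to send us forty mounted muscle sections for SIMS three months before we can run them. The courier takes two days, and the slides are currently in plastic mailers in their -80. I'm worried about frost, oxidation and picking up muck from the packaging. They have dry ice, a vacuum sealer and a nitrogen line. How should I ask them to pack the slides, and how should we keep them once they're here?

Ask them to seal the slides under nitrogen in small batches and ship them on dry ice, then store them unopened at -80 °C. Three months should be fine for most lipid imaging.

1. Keep the slides on dry ice throughout packing. Clean, rigid polypropylene mailers are fine if nothing touches the tissue. Group them by analysis day, mixing experimental groups.
2. Wear powder-free nitrile gloves, and avoid tape, foam and silicone near the slides. Include a blank slide in each batch to reveal contamination.
3. Flush each mailer gently with nitrogen, wrap it in clean foil and place it in a barrier bag, ideally foil laminate, with a sealed-edge desiccant sachet outside the mailer.
4. Flush the bag and heat seal it with little or no vacuum, so that nothing cracks. Never seal dry ice inside.
5. Ship on a Monday in a vented insulated box with about 10 kg of dry ice, labelled UN1845. Two shipments would spread the risk.
6. On arrival, check that dry ice remains and move the bags straight to the back of your freezer.

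For dried analysis, let each bag reach room temperature for about 30 minutes before opening, so that condensation forms outside, then dry the slides and run them that day. For frozen-hydrated analysis, transfer them cold under dry nitrogen instead. If possible, have them send a spare section first to test the packing.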